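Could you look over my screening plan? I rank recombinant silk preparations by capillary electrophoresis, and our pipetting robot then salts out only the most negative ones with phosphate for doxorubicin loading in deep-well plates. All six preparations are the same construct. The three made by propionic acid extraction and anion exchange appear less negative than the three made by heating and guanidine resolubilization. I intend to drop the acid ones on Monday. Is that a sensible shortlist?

Keep all six and move the ranking step after sphere formation. Mobility in solution may eliminate your best carriers, because less negative acid-extracted silk can assemble into spheres with roughly double the negative zeta potential and approaching twice the doxorubicin loading.

Have the robot salt out every preparation at matched concentration. Measure sphere zeta potential, then rank by overnight drug depletion per milligram, since this trend is still preliminary. Leave the acid stocks out of guanidine. Precipitation and redissolution in guanidine thiocyanate makes their spheres small and smooth like the others, with unknown consequences for charge and loading.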